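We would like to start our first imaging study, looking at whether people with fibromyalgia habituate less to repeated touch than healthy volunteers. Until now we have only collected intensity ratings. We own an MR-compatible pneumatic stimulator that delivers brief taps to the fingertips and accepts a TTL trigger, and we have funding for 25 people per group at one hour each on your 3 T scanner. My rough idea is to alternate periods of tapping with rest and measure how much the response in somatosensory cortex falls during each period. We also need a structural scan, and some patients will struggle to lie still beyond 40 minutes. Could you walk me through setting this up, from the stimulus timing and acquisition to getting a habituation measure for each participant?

I'd use 20 s of tapping at 3 Hz and fixed pressure, then 30 s of rest, with eight blocks in each of three runs. Trigger blocks from scanner pulses and collect ratings between runs.

Acquire 2.5 mm EPI with TR 1 s, TE 30 ms and multiband 4. With a field map and five-minute T1, that's about 32 minutes.

Define contralateral S1 and bilateral S2 independently of habituation, then fit early, middle and late regressors per block. Each person's score is early minus late, compared between groups alongside overall amplitude. Ratios become unstable with weak responses. An FIR model is better for plotting the time course.

Also measure the undershoot 6 to 10 s after tapping stops, and repeat the comparison adjusting for it. Each tap's undershoot subtracts from later responses, so a weaker one could mimic reduced habituation.

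Pilot two or three people first, confirming that taps are painless for patients. Record medication, and pad generously, since movement can mimic group differences.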